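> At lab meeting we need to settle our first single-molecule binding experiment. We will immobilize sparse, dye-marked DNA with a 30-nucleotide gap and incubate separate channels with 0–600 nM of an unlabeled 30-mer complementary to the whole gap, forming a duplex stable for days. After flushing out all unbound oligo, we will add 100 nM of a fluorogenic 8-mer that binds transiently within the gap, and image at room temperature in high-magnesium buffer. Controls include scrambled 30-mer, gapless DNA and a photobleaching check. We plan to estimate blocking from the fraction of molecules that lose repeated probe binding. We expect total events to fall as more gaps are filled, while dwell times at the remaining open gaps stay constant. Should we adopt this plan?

Your prediction depends on each gap being either fully blocked or untouched during imaging, so I looked for ways a molecule could fall between those states.

A blocker that came and went could produce intermittent binding, but this duplex lasts for days and free oligo is removed. Partial coverage could leave a site for the probe, but the 30-mer spans the whole gap. Could the 8-mer displace it? There is no exposed toehold, and eight base pairs compete very poorly against thirty, particularly in high magnesium at room temperature. Sequestration of the probe is also unconvincing, because probe and blocker are complementary to the same strand and the excess blocker has been flushed out.

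Next, an open gap might be mistaken for a filled one. A single missed event would do little harm because you score repeated binding, and the channel without blocker shows what fraction of marked molecules normally respond. Bleached probes are replaced from solution, while your photobleaching check addresses lost markers and shortened dwells. Gapless DNA measures background sticking, and the scrambled oligo tests whether exposure to DNA alone suppresses binding. Background from 100 nM probe could trouble an ordinary dye, but a fluorogenic probe is suited to that range.

Could filling some gaps change the kinetics at others? The molecules are sparse and independent, and so few surface sites will barely affect the free probe concentration. Dwell time reflects dissociation of the same short duplex in the same buffer. Both dwell time and event frequency per open gap should therefore stay roughly constant while total events fall.

The titration may saturate well below 600 nM. With effectively irreversible binding, its midpoint reflects concentration and incubation time, so it is not a dissociation constant, but you are only estimating the fraction blocked and that measurement remains valid.

I would adopt the plan as it stands, and I am fairly confident that you will see a shrinking population of active molecules whose individual binding behaviour is unchanged.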